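A quick reader, told that gene delivery vectors with the BaEV coat use either of two receptors, would assume that one dose suits cells with either. Yet human cells carrying only ASCT1 admit very little. The standard dose is measured on ordinary cells, where the better receptor, ASCT2, does most of the work.

Timing rules for one DNA strand displacing another also travel badly. When the strand being competed for is peptide nucleic acid, a synthetic mimic, they overstate speed roughly tenfold or more, probably in part because stronger pairs must break. Each rule silently depends on a property of the material used to establish it.

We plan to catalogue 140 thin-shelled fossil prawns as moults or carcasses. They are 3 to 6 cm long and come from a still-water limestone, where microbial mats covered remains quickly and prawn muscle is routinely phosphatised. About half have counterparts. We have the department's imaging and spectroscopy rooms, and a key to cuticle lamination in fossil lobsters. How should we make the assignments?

The key was built on animals that differ from ours in the very structure it examines. Such a tool attributes its source's behaviour to whatever it is given. Like the ordinary cells and the all-DNA reactions, thick-shelled lobsters supply a hidden premise: inner laminae vanish before moulting. Wherever they persist, our carcass count will be inflated.

The analogy cannot say whether they persist, but direct evidence, though sparse, shows that prawn moults can retain even the finest. Weaker resorption is an untested explanation. No adjusted threshold is available, so we need different evidence. Never enter even "probable carcass" from lamination.

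1. Search each whole body for muscle in visible light and at 365 nm. Cuticle also glows.
2. On apparently empty bodies, take emission spectra from several spots of about 1 mm² through a 410 nm long-pass filter. Scale each to its maximum and compare with local muscle and cuticle.
3. Enter "carcass" where muscle is present.
4. Enter "moult" where a well-exposed body lacks it, most confidently if the carapace is missing while sternum, limbs and abdomen remain joined.
5. Leave the rest indeterminate.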